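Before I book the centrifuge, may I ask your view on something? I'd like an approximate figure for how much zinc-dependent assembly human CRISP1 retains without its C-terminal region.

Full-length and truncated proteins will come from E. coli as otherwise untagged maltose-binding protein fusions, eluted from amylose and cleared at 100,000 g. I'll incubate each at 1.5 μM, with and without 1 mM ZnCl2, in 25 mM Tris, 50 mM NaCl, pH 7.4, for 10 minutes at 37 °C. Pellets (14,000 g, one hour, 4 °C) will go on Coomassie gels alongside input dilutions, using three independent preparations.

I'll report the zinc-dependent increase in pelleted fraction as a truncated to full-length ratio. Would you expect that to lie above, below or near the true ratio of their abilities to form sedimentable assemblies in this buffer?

The measured ratio will follow the true one if zinc brings each protein down through its CRISP1 portion and both pellets are recovered similarly. Preclearing removes existing large aggregates, the zinc-free samples account for spontaneous pelleting, and each construct's own input dilutions correct for its different size and staining.

The first risk is precipitation unrelated to CRISP1, since zinc is in roughly 700-fold excess. A shared background would survive the zinc-free subtraction and pull the ratio towards one. For illustration, true pelleted fractions of 20% and 60% would need about 20 additional percentage points each to turn one third into one half. A polyhistidine tag could plausibly cause that much bridging, but these fusions have none. Maltose-binding protein is highly soluble and has no cysteines, so at 1.5 μM it is unlikely to contribute so much. A tube of the carrier alone with zinc would show its share.

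The second risk is folding. CRISP1 is rich in disulfides, particularly in its C-terminal region, and cysteines left reduced in E. coli could bind zinc and favour full-length pelleting, lowering the ratio. This would require a substantial population with exposed thiols to survive purification and clearing. Solubility does not exclude that, but nothing given demonstrates it, and a free-thiol measurement would check it before the result is extended from these fusions to native CRISP1.

The ratio should lie near the true ratio for these proteins in this buffer, which is adequate for an approximate figure. A 100 μL reaction contains roughly 10 μg of fusion, so even 10% pelleting is readily measurable with Coomassie. The centrifuge can be booked as planned, and the result reported as relative sedimentable assembly at 1 mM zinc, including any that forms during the cold spin.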